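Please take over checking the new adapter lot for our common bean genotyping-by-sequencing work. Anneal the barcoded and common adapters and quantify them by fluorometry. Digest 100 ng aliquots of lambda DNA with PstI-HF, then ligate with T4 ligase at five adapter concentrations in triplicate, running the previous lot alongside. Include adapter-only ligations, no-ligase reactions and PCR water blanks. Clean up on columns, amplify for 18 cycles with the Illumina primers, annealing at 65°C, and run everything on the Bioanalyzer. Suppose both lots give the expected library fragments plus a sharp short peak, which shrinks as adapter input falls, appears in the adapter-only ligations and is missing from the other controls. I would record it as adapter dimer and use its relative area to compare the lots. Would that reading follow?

A sharp short peak could be primer dimer, leftover adapter, a small lambda fragment or adapter dimer, and your controls separate these well. Primer dimer should appear in the water blanks and no-ligase reactions. Leftover adapters, or products made by adapters priming on each other during PCR, would not need ligase, so they should also appear without it. A lambda fragment cannot explain a peak in adapter-only ligations, and an instrument marker would appear in every lane.

What remains is a product that needs adapters and ligase, needs no insert, and declines with adapter input. That fits adapter dimer, and the chemistry provides a straightforward route, since PstI overhangs are self-complementary. A barcoded adapter joined to a common adapter carries both primer sites and will amplify readily.

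Using its relative area requires a little more thought. Short products amplify preferentially, while columns may recover them less efficiently, so the area is not the dimer fraction in the original ligation. However, both lots yield the same dimer and the same lambda fragments, and they pass through the same cleanup and cycling together, so those biases should act alike. Eighteen cycles could compress differences if reactions plateau, but five concentrations let you compare whole response curves. Fluorometry limits differences in input, and a lot that ligates poorly to inserts would raise the dimer share, which is something you want this check to catch.

Lambda also differs from bean DNA in site density, methylation and complexity, so it supplies a different number of ligatable ends per nanogram. That would matter if you were choosing the working adapter concentration for bean, but it does not undermine comparing two lots on one substrate.

Yes, the reading follows, and I am confident that the risk of misidentifying the peak is low. I would go ahead as planned, record it as adapter dimer and compare its relative area between lots at matched adapter inputs.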